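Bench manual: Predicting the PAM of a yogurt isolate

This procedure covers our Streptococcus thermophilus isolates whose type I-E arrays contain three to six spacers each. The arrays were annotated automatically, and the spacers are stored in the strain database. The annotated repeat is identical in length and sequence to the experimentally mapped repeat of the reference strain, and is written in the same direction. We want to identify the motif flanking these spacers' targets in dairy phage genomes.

1. Use the stored spacers as they are. Short arrays cause trouble when a truncated repeat call leaves repeat bases in the spacers, but this repeat matches the full mapped one.
2. Search the phage genomes, excluding CRISPR arrays because they are not targets.
3. Filter on full-length mismatches, since partial alignments overstate similarity.
4. Plot ten bases from each side on the spacer-matching strand, removing duplicates so that heavily sequenced phages do not dominate.
5. Take a 5′ motif supported by several spacers to an interference assay, because matches alone do not establish function.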